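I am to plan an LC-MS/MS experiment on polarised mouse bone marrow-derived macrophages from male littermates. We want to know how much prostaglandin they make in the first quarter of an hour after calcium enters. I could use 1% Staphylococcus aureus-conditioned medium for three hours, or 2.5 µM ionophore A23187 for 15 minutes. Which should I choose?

I hesitate over a standard trigger developed in other cells, because a modest response to it can be mistaken for a modest capacity. That can happen in these very macrophages, where conditioned medium can draw out substantially more mediators than ionophore. Reports conflict, so anyone measuring capacity should check this in their own cultures.

But that error requires the trigger to stand in for everything the cells could do. My question is about the immediate response to calcium itself, so even a small amount would be a true answer. Three hours with bacterial factors would measure something else.

I'll use A23187 at 2.5 µM for 15 minutes at 37 °C in calcium-containing buffer, alongside solvent controls. I'll stop the reaction in ice-cold methanol with deuterated standards and report the result as rapid calcium-driven synthesis.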